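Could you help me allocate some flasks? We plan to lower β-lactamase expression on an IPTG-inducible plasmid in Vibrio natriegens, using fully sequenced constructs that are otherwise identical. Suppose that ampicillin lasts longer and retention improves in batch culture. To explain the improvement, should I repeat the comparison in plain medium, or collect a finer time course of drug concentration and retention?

A stray mutation in the origin would be the usual worry, but your sequencing excludes it.

Even a clean edit can act in two ways, though. Watching one consequence more closely won't show that it is responsible, because the other accompanies it at every time point. Your cells would both face more ampicillin and make less enzyme, so matching curves could exaggerate selection's importance.

In induced E. coli T7 cultures, weakening this marker can help retention equally with or without ampicillin, probably by easing burden, although that remains an inference. Whether Vibrio behaves likewise needs testing.

Choose the plain medium, with ampicillin flasks alongside and both constructs induced and uninduced. Sample from induction onwards, often enough for this fast grower. Score retention as selective over plain-agar counts, at a dose that kills your host but lets both constructs plate fully. Credit longer selection only if the gap between constructs narrows without drug. An unchanged gap would make burden your leading hypothesis.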